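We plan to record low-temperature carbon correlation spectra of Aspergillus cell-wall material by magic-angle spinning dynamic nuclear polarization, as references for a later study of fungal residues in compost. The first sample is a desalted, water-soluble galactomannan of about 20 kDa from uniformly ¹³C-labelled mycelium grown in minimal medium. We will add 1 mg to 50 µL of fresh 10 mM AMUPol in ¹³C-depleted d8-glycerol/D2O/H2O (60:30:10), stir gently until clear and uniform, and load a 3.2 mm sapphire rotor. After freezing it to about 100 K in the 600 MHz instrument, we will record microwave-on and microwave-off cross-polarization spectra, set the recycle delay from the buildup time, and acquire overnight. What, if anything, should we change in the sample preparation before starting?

One milligram in 50 µL gives 20 mg/mL, which is about 1 mM in chains and a little over 0.1 M in sugar residues. Even if the rotor takes only half of that solution, it will hold roughly half a milligram of uniformly labelled carbohydrate. With polarization enhancement, I expect that to be ample for overnight carbon correlations.

The material is soluble, so the radical does not have to penetrate an intact wall, and a clear, uniform solution should place it near every chain. Sixty percent glycerol normally forms a good glass, and two percent polysaccharide is unlikely to change that. Desalting also removes a possible cause of uneven freezing.

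Could the radical be reduced before freezing? That would concern me with living cells or extracts rich in thiols, but an isolated galactomannan offers little beyond one weakly reactive reducing end per chain. Paramagnetic metals and humic material may matter in compost, but this sample comes from minimal medium.

Glycerol carbons overlap the carbohydrate region, although using carbon-13-depleted solvent already deals with that, and the remaining isolated labels should contribute almost no cross peaks. The polymer adds few protons relative to the ten percent ordinary water, so I see no reason to alter the deuteration. Its hydroxyls will exchange, but the carbon-bound protons that drive cross-polarization will remain. Freezing will trap a spread of conformations and broaden the lines, which is inherent to a flexible polymer at this temperature and unlikely to improve with a different recipe.

I would change nothing in the preparation and run it as written. The planned microwave-on and microwave-off comparison, together with the buildup measurement, is enough to reveal an unexpectedly poor sample before the night is committed. I am quite confident it will give a usable reference spectrum, although the exact enhancement and linewidths remain to be seen.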